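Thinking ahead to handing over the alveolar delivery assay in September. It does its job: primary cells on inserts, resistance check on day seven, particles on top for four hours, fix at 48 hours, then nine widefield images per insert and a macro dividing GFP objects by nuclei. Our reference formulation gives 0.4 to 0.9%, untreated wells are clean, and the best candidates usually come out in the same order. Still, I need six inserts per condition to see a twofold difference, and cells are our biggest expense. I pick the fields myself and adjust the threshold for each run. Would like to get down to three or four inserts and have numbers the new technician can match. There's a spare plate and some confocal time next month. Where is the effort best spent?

Put the effort into imaging the whole insert automatically, with a fixed analysis rule. At 0.4 to 0.9%, nine fields may contain very few positives. If you count 20 per insert, sampling alone gives a CV of 22%, whereas 200 gives 7%. Tiling also removes your choice of fields, which the technician could never match.

Use the spare plate for six reference inserts, six at a dose expected to give about half the signal, and untreated controls, as space allows. Take your usual nine fields, then tile at 10x with fixed exposure and a focus map. Remount and rescan a few to separate measurement noise from real differences between inserts. If nuclei segment poorly, use positives per unit area, provided density is consistent.

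Set the threshold by formula from each run's untreated wells, such as background plus five standard deviations, and require each GFP object to contain a nucleus. Check it against a few hand counts, then lock it. Score the outer 0.5 mm separately, since a variable ring of easily transfected edge cells could be much of your scatter.

One confocal session should be enough. Stain ZO-1, mount with a spacer and inspect 30 to 50 positives in side views to check that they belong to the intact monolayer. Unpolarised cells on top can escape both resistance checks and widefield imaging, and at under 1% a few could supply much of your signal. If many positives sit beside gaps, or on top with similar numbers of overlying cells on untreated inserts, improve seeding and washing before locking the protocol. If overlying cells increase after dosing, check an earlier time point and apical washes, since they may have taken up particles within the sheet and then been expelled.

For 80% power to detect a twofold difference, you need a CV between inserts of roughly 20 to 25% with three, or 30% with four. If tiling doesn't get you there, the variation is in the cultures or dosing, so standardise seeding and residual liquid, and randomise positions. Failing that, screen with three inserts and confirm only the leaders with six. Keep the reference on every plate and report relative to it.

Before September, have the technician scan and analyse the same inserts blind, then do one full run alongside you. Keep those images and expected counts as a permanent test set.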